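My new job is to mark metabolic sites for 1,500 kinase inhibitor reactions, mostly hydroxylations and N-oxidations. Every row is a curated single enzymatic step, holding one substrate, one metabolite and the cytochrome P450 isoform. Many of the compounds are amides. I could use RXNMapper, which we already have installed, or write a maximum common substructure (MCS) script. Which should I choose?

The obvious worry is that several reactions might be hidden in one row, but these are all single steps.

What matters more is that the rows don't balance. When something appears from an unlisted source, a matching algorithm may identify it with a similar thing that was there all along, creating a fictitious move.

My added oxygen has no listed source, and the amides offer a substitute. I could end up reporting metabolism at amide groups that the enzyme never touched.

I'll write the MCS script. On records of this kind, RXNMapper is nearly twenty points worse on exact labels and gives about triple the partly correct ones, probably through these substitutions. That comes from one database, and LocalMapper ties MCS, so I won't generalise to all learned tools. After standardising structures, I'll label the atom gaining oxygen, add symmetry equivalents, and check about 140 random rows for exact agreement.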